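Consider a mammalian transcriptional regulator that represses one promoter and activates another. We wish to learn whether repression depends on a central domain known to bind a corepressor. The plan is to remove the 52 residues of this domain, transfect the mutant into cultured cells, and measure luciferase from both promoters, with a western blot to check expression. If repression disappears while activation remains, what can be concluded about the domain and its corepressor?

The conclusion at that stage is only that the mutant does not repress. A large internal deletion can abolish an activity located in an intact neighboring segment, even though the protein is expressed and performs another function. Both the domain and its partner may then be wrongly credited. This is established for one activity of adenoviral E1A, in reporter assays in one cell line, and other proteins should not be presumed exempt. Distortion of the neighbor and failure to reach the nucleus are possible explanations, neither of them tested.

Three steps are needed before making an assignment.

1. Cover the 52 residues and both flanks with deletions of 10 to 25 residues, leaving no gaps. Compare each with wild type and empty vector. The flanks matter most, because the original design never examines them.

2. Truncate from each end, and test whether a fragment lacking the domain represses alone. Tag the fragments, which may lose the antibody's epitope. Allow for weaker activity, and confirm specificity, since fragments can act in normally unresponsive cells.

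3. Wherever a small deletion abolishes activity, particularly between domains, substitute scrambled or unrelated sequence of equal length. Surviving activity suggests a spacer. If the replacements fail despite normal expression and localization, the sequence probably matters. Assay repression and activation separately, as their requirements may differ.

Interpret the results together. A fragment that lacks the domain yet represses with the original specificity shows that the domain is not essential. If only a flanking deletion loses repression, and the working fragment contains that flank, assign repression there. Neither finding explains why the large deletion failed.

If no such fragment works, the question remains open, because fragments fail for many reasons. Seek support from small deletions within the domain, followed by replacements, using surface substitutions instead wherever the fold is compact. Complete this mapping before naming either domain or corepressor.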